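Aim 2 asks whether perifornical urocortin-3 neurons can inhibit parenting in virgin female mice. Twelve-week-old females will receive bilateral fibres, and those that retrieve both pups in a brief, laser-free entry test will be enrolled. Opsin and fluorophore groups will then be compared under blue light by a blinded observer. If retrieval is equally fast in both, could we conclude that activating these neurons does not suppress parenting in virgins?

Review. The entry test has every subject perform the behaviour before the experiment begins. Screening of that kind can alter animals as well as select them, since a response that has been exercised may become harder to interrupt.

In this proposal, each enrolled female will have met pups without stimulation. A small body of evidence indicates that one such meeting can establish parenting that these neurons no longer override, probably because the test teaches it. The bias is towards no effect. Equal retrieval would therefore speak only to screened, pup-experienced females, and the broader conclusion could be false.

Please drop the entry test and enrol pup-naive females. Stimulate during their first encounter, leave the laser off for the second, and stimulate again in the third, using five-minute tests at fixed intervals and the same schedule for controls. Retain non-retrievers, treating their latencies as censored. Specify the group-by-session interaction as the main test, because an overall group difference may be absent and the deficit is expected chiefly in the second stimulated session.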